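Plant biologists locate proteins by attaching green fluorescent protein (GFP) and looking for green light. Yet chloroplasts can produce a convincing green outline by themselves, suggesting that the protein sits in their envelope. Only controls, such as untagged cells at identical settings, reveal this. In general, a specimen can create a plausible pattern in the channel reserved for a label.

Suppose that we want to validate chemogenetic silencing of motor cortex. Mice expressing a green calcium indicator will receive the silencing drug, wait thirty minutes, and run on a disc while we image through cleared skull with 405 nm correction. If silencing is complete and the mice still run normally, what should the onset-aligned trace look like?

Expecting a flat line assumes that only the label's target can change the reading, whereas any optically active neighbour can leave its own pattern. Blood corresponds to the chloroplast here, and a false response to the false outline. Successful silencing could thus be judged a failure. Because blood absorbs light instead of emitting it, the control must contain a fluorophore, so unlabelled animals will not do.

Be prepared for a fast rise and slow decline. Running can produce both through cleared skull without any calcium indicator, possibly with vessel constriction behind the rise, and 405 nm correction may not remove them.

1. Fit glass windows where possible. They largely remove the fast artifact but leave the slow one.
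2. Prepare GFP-only mice with matching surgery, expression and optics, and give them the same silencing treatment.
3. Process both groups identically and compare at similar speeds.
4. Infer surviving activity only where the indicator response clearly exceeds the GFP response.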